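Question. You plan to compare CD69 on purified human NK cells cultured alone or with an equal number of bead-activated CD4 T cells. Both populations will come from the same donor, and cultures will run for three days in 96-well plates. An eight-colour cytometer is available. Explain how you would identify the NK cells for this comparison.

Model answer. Activation by foreign tissue type is the obvious concern, but both populations come from one donor.

The harder issue is telling cells apart after an experiment has changed their state. A marker that separates resting populations may be shared after stimulation, so that one population absorbs members of another, chiefly in the treated group. In irradiated brain, dividing immune cells called microglia can stain for NG2, a marker of myelin-cell precursors, and inflate the precursor count.

Here the markers at risk are CD3 and CD4. About 6–40% of NK cells cultured with activated T cells can acquire CD3, and many become CD4-dim. A CD3−CD4− gate would reject these as T cells. They are probably the cells that made activating contacts, so the CD69 response would probably look too small. CD56 alone is insufficient, since some T cells express it.

I would therefore fix identity before mixing. After checking purity, I would label the NK cells with 5 µM CFSE for 10–15 minutes at room temperature, quench, wash and divide them between conditions. Unlabelled NK cells would control for dye effects, and unlabelled T-only wells would test the gate. After harvesting with EDTA to separate conjugates, I would score CD69 among all live CFSE-positive singlets, confirming CD56 and including those that are CD3-positive or CD4-dim.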